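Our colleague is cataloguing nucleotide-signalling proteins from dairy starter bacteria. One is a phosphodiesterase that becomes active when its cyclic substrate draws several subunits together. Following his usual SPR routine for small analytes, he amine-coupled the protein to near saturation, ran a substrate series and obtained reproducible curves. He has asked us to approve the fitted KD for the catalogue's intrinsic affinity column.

Accepting this number could list a tight binder as a modest one. Subunits packed so closely can join up and hydrolyse the substrate, making product departure look like unbinding. Any tightening from assembly may be negligible, while the weakening can exceed tenfold, though support for that magnitude comes from just one enzyme.

He should keep halving the protein coupled until the substrate's KD stops decreasing, testing a non-hydrolysable analogue on the same surfaces. We can approve the plateau value if the analogue matches it and stays constant across loadings.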